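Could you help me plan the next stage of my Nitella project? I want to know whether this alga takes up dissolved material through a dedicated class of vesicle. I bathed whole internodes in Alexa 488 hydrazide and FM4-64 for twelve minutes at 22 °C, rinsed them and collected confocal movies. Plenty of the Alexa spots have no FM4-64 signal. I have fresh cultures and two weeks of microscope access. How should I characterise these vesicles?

First find out whether they survive a change in loading. A wall can hold back dyes according to size and charge, so tracers added together may reach the plasma membrane at different times. Vesicles formed in between would carry one label and resemble a dedicated class. The essential change is to let both dyes cross the wall while cold holds endocytosis still.

These conditions come from Chara, so establish the loading time for Nitella and confirm that streaming and uptake recover after chilling.

1. At least a day beforehand, clear a chloroplast-free window by exposing about 200 by 150 µm to intense blue light for three minutes.
2. Chill the internodes in artificial fresh water for ten minutes.
3. Give them 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. Holding either back until warming defeats the purpose. Much less Alexa is hard to detect, and much more raises wall background.
4. Wash in ice-cold dye-free medium, initially for ten minutes. Image one cell straight away. Its wall may glow, but its cytoplasm should have no puncta.
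5. Chase for about 40 minutes at room temperature.
6. Image the streaming endoplasm through the window, fast enough to keep particles aligned between channels.
7. For each cell, divide double-labelled puncta by all Alexa-positive puncta. Report Pearson's coefficient separately, since it can be modest even when nearly all contain both dyes.

Run warm-loaded cells alongside, with the same chase. If cold loading removes most Alexa-only spots, report a probable staining or detection effect. If they remain, extend cold loading until overlap plateaus and check detection limits before proposing a separate route.

The evidence for the wall explanation is thin, and the treatments differ in duration as well as temperature, so some sorting remains possible. Shorter pulses are unlikely to help, because the first vesicles form before loading and washing are finished.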